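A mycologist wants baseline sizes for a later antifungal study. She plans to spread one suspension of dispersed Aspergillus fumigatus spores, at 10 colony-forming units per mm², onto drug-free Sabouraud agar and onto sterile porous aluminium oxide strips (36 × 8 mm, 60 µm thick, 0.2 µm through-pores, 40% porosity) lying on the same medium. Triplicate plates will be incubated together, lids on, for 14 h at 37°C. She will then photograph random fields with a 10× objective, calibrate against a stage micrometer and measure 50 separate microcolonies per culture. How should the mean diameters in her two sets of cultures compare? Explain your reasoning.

Your diameter measurement reflects how early each spore germinates and how far its visible hyphae extend. The strip could reduce both if it restricted feeding, but 0.2 µm pores are enormous compared with sugars and amino acids, which diffuse across 60 µm in roughly seconds. With 40% open area and so little biomass, a wetted strip lying flat should supply ample water and nutrients.

The images could also mislead you. Fine tips may have different contrast on alumina and agar, although you would have to miss substantial lengths of hypha to shift the mean much, and a focused 10× objective should resolve them. Crowding could hide a real difference, because choosing separate colonies favours small ones. Your density allows each colony an area roughly 0.3 mm square, so some will touch, but germination takes up much of the 14 hours and the selection applies to both surfaces. If the strip were appreciably inhibitory, you would still see short germlings and ungerminated spores there, against longer hyphae on agar.

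You should therefore find approximately equal mean diameters in the two sets, with any difference small relative to the variation among microcolonies. The strips should give you a suitable drug-free baseline.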